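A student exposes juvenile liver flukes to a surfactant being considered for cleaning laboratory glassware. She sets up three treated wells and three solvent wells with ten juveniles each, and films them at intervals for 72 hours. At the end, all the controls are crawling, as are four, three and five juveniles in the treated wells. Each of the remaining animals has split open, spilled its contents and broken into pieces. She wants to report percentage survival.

**1. How do counts like these arise, and when do they mislead?**

A movement count sorts animals into those that move during observation and those that do not. The first group is alive. The second can contain both dead animals and intact, paralysed ones, which may stay alive for days at concentrations far above those that stop movement. Whenever a well holds whole but motionless flukes, calling them dead risks greatly overstating the kill, and an independent test such as live/dead staining is needed.

**2. Does that difficulty affect these wells?**

No, it does not. Every juvenile that is not crawling has ruptured and fallen apart, which establishes death independently of movement. There are no intact, still animals whose condition is in doubt. The number moving therefore equals the number alive, and the student can use her ordinary counts. Staining the fragments would not change the answer.

**3. How should she calculate and report survival?**

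She first accounts for all ten starting animals in each well, using the films so that several pieces of one fluke are not counted as several deaths. She then checks the solvent wells at the same time point. All 30 controls are alive, so there is no background mortality to allow for.

Next, she calculates survival for each treated well as 100 × crawling juveniles / starting juveniles. This gives 40%, 30% and 50%. Together, 12 of 30 survived, which is 40% survival and 60% mortality.

Finally, she reports the counts for each well, the control counts, the surfactant concentration and the 72-hour exposure, and states that death was identified by disintegration. She can say that the surfactant killed 60% of the juveniles under these conditions. The figure applies to that dose and time, and does not predict how long the survivors will last.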